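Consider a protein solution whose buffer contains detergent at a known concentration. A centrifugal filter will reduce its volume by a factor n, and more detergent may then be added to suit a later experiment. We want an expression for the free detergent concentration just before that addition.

Free passage leaves the concentration unchanged, while complete retention adds (n − 1) × initial. Calling the fraction of that increase actually achieved cf gives

final = initial × [1 + cf × (n − 1)].

The cutoff cannot supply cf, which varies with device and starting concentration. For protein-free 0.5 mM dodecyl maltoside concentrated fivefold, it is about zero in a 50 kDa Vivaspin but about one half in a 50 kDa Amicon.

Assay buffer before and after a matching spin and solve for cf. Applying it to protein samples is an assumption, so confirm it once, then top up from measured detergent.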